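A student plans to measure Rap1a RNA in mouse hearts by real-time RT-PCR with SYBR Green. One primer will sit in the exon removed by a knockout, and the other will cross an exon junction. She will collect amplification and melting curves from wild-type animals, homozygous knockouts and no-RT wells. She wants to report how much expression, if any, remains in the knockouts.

Question 1. If the knockouts amplify and the no-RT wells stay flat, has Rap1a message survived?

Answer. That does not follow. Mice transcribe two Rap1a retrocopies, spliced messages reinserted elsewhere as DNA, and both survive the knockout. She should expect signal from any primer pair that fits them, whether she reads a gel or fluorescence.

Question 2. Why do her precautions fall short?

Answer. The copies carry the deleted exon's sequence and the exon junctions. No-RT wells reveal DNA, whereas this template is RNA. Closely related products can also share a melting peak.

Question 3. What should she do before reporting residual expression?

Answer. She should search mouse assemblies with the spliced mRNA, align the intronless matches, and choose an amplicon containing positions that distinguish them from Rap1a. She should then sequence knockout and wild-type products, cloning any that give mixed traces. Parental bases in a knockout call for checking contamination, genotype and the deletion. If only copy variants appear, she should report that no parental transcript containing that exon was detected.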